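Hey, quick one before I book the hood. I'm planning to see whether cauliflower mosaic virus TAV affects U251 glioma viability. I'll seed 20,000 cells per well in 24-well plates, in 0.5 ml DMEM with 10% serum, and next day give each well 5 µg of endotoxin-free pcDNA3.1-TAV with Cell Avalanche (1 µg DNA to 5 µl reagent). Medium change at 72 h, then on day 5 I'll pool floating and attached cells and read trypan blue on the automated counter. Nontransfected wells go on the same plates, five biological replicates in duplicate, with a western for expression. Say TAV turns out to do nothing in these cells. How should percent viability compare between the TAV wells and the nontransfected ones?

The TAV wells will very probably show lower viability than the nontransfected wells, even if TAV does nothing, so change the design before you book.

The reason is the transfection dose. A 24-well transfection typically uses about 0.5 µg of DNA. You're adding 5 µg with 25 µl of reagent, roughly ten times the usual DNA load, to a sparse culture in 0.5 ml, and leaving it on for 72 hours. Cationic complexes at that level are likely to damage membranes and kill cells whatever the plasmid encodes. Endotoxin-free DNA doesn't prevent that, and pooling the floaters means those dead cells will be counted. I can't predict the size of the drop, but it could be large.

Your nontransfected wells get none of this exposure, so transfection toxicity will look exactly like a TAV effect. Five replicates will just make the difference more convincing, and the western will only tell you that the protein was made.

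Titrate with a GFP plasmid at around 0.25 to 1 µg per well, scaling the reagent to match, and change the medium by the next morning. Then make your main comparison TAV against empty pcDNA3.1, with identical DNA, reagent and timing. Keep the nontransfected wells to show what the procedure itself costs. If TAV is inert, it should match the empty vector, with both probably a little below untreated cells.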